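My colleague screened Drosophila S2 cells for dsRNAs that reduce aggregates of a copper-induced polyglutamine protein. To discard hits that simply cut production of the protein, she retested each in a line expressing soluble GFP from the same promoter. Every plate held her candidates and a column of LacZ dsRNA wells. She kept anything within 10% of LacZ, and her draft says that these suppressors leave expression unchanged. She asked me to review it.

The data support only "indistinguishable from LacZ dsRNA, whose neutrality is untested." That dsRNA could itself lower expression, possibly through one short match to a host gene. If it cost 20% of the signal, hits matching it would have lost 20% too. She should induce untreated cells, LacZ wells and wells with an unrelated control dsRNA identically, then compare per-cell GFP across independent experiments. If all agree well within her tolerance, the claim stands. If only LacZ is low, she should retest her hits against the clean control.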